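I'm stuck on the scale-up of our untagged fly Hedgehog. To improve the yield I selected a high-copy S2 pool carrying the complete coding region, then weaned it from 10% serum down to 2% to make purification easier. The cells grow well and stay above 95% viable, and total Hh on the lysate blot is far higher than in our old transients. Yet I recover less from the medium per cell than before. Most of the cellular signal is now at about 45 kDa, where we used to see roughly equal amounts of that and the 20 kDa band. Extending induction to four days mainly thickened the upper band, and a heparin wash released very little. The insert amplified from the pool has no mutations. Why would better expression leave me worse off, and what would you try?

My best bet is that the cells are short of sterol. The 45 kDa band is unprocessed precursor, and its self-cleavage uses cholesterol, which fly cells cannot make. Even 10% serum can fall short, and you cut their supply fivefold while raising demand. Precursor stays largely in the ER, out of heparin's reach. Lower serum also means fewer lipoproteins to carry processed Hh into the medium. The other likely contributor is that high expression overwhelms folding in the ER, leaving precursor that cannot cleave.

To separate these, compare 2% and 10% serum with and without cholesterol, each induced with 50, 150 and 500 µM copper, assuming a metallothionein promoter. Start with a water-dispersible cholesterol concentrate at the supplier's 1× strength, added about five days before induction and at every medium change. Include a carrier-only control if you can. At 48 hours, blot cells and medium, loading by cell number.

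If cholesterol restores the 20 kDa band, sterol was limiting. Titrate to the lowest dose at which processing plateaus, and check the gain in the medium before scaling up. If processing recovers but release needs 10% serum, you also lack carriers, so try a lipoprotein supplement. If only weaker induction helps, folding is the likelier bottleneck, so use less copper or a lower-copy pool.

The fallback is to produce in 5 to 10% serum, plus cholesterol if it helps, with a two-day induction and capture on heparin resin, which lets most albumin through. HhN avoids processing altogether, but only suits you if the cholesterol modification is dispensable.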